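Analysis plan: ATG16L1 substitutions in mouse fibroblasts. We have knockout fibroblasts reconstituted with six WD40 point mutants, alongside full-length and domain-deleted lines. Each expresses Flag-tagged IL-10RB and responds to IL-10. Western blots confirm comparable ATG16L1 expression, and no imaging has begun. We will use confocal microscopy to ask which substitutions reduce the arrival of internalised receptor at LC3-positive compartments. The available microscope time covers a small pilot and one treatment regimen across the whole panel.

**Regimen.** The panel will receive bafilomycin A1 followed by IL-10. Cytokine alone would probably leave all eight lines near background, because a snapshot reflects how long receptors stay with LC3 as well as how often they arrive. Slowing turnover is the likely reason that the drug exposes a WD40-dependent overlap. Its inhibition of V-ATPase-driven lipidation, another WD40-dependent process, is no reason to omit it, as IL-10RB/LC3 overlap increases under treatment.

**Preparation.** We will introduce LC3B stably at matched levels. Cells will spend one to two hours in complete medium with 100 nM bafilomycin before anti-Flag labelling on ice. The drug will remain present during labelling and during a 30-minute warm incubation with 50 ng/ml IL-10. Five minutes in 100% methanol at −20°C will precede LC3 staining.

**Pilot.** Published support is narrow and does not fix the best timing. We will therefore vary exposure in the full-length and deleted lines, extending pretreatment towards six hours if necessary, and adopt the briefest schedule that distinguishes them clearly.

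**Outcomes.** The primary outcome per cell is F = LC3-positive receptor vesicles/all receptor vesicles. The denominator will be a separate outcome, since losing WD40 reduces early vesicle counts even in treated cells.

**Background.** The inhibitor also builds up conventional autophagosomes. Wells without cytokine will show what it does alone, and rescoring with one channel displaced will estimate accidental coincidence.

**Comparison.** Each mutant will be reported as (F mutant − F deletion)/(F full-length − F deletion), so that one means full-length behaviour and zero means deletion-like behaviour. A run with unresolved controls will yield no ranking. We will describe the outcome as colocalisation, without claiming lipidation of the receptor vesicle or excluding mild defects.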